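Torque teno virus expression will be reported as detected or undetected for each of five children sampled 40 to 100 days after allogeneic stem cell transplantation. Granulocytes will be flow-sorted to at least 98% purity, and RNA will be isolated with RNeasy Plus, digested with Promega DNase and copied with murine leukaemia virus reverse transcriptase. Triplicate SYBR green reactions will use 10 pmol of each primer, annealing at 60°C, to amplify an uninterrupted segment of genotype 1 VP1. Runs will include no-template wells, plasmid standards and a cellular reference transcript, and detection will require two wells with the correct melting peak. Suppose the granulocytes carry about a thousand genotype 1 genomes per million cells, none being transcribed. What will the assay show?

Let's follow one silent viral genome, a single-stranded DNA circle of about 3.8 kb. It sits in its granulocyte through sorting, and a short wait is unlikely to start transcription. Guanidinium lysis then strips away any capsid, leaving it exposed. If it reaches the PCR intact across our target, it gives exactly the same melting peak as cDNA, and no-template wells won't warn us.

Can it get that far? First it meets the RNeasy Plus DNA-removal column, where a small single-stranded circle may slip through more easily than chromosomal DNA. Then it spends the digestion naked in excess DNase, with most competing DNA gone. The enzyme works more slowly on single strands but does cut them, and one cut within the amplicon is enough.

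Now we count, roughly. A million sorted cells give us a thousand genomes. If each well receives a few percent of the preparation, we have a few tens of copies before any removal. Repeated detection needs around one or more copies per well, so several percent must survive both steps. Even a modest combined reduction of a few hundredfold leaves about 0.1 copy per well. That allows a stray positive, but seldom two out of three. A much larger input or failed digestion would change this, and a no-reverse-transcriptase control would check any surprise.

We should therefore expect expression to be reported as undetected in all five children, with the reference transcript and plasmid standards amplifying normally.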